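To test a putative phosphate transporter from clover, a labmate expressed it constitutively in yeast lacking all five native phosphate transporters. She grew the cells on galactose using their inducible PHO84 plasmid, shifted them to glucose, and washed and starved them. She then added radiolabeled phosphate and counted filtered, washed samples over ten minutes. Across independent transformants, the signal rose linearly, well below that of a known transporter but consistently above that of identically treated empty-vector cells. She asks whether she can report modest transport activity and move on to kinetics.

Her interpretation is sound. Modest activity causes trouble in this strain when the readout is growth on inorganic phosphate alone, because the candidate must then deliver enough phosphorus for repeated cell division. In that setting, parallel plates containing 1 mM glycerol-3-phosphate can sustain the cells and reveal a contribution that would otherwise be missed.

She, however, measured labeled phosphate entering cells over ten minutes. The cells had already been grown with the help of PHO84, and none had to divide to give a signal. There is no reason to add the supplement or pour extra plates. Any residual Pho84 activity is accounted for by the identically treated empty vector.

She should go ahead with ordinary kinetics. That means measuring initial rates over a range of phosphate concentrations in at least three biological replicates, normalizing to cell mass, and subtracting the empty-vector rate at each concentration. If the net rate saturates, she can fit v = Vmax[Pi]/(Km + [Pi]), where [Pi] is the phosphate concentration. Her report should describe transport in yeast, since these measurements do not establish what the protein does in clover.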